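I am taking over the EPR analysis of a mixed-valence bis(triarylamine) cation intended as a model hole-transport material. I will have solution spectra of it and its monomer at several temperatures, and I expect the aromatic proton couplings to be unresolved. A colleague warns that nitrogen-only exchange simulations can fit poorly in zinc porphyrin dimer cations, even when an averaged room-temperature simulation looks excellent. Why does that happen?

I can be sure of the underlying physics. Hopping between equivalent sites averages all hyperfine couplings, visible or not, narrowing the envelope by as much as √2, while a finite rate broadens it. In those porphyrins, halved nitrogen couplings with unchanged monomer widths still match at room temperature, so that match cannot clear the model.

For the misfit itself I have two suspects. The simulation may need the protons to be modulated by hopping, or it may need only their static Gaussian width, whose absence would also explain why the monomer can fit badly. Explicit protons supply both, so the improvement they bring convicts neither.

My amine is a different radical, so this is something to watch for and test. I'll fit once with nitrogen and a fixed Gaussian that reproduces the monomer, then again with realistic trial protons exchanged and the residual width refitted, staying where tumbling is fast.

If both fits are good and their rates agree within uncertainty, I'll keep the fixed width. If not, I'll record ¹H ENDOR, fit a spin distribution to it, and exchange the largest proton couplings alongside nitrogen.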